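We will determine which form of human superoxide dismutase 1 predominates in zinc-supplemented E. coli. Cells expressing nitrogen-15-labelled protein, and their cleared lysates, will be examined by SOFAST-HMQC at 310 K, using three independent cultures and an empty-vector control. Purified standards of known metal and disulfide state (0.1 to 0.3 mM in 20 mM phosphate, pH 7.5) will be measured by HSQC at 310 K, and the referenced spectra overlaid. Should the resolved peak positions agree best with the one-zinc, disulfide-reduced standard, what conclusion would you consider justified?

If this assignment turned out wrong despite agreeing cultures and a clean empty-vector spectrum, I would first ask where the signal came from. Protein leaking from a dense suspension at 310 K gives sharper lines than protein in the cytoplasm, and neither control would reveal it. To change the assignment, though, the escaped protein would have to both dominate the spectrum and change state, for example by picking up zinc. That is unlikely with washed cells measured promptly, particularly as the protein already had access to zinc during growth. Exposure to air would also favour the disulfide, whereas you see the reduced form. A spectrum of the supernatant after acquisition would check for leakage.

The other blind spot is protein that gives no signal because it is aggregated or bound to large partners. This would have to be a substantial share of the total to displace your species as the major form. Agreement with the lysate argues against a different soluble form hidden by intracellular interactions, although it says nothing about the discarded pellet. A gel of the soluble and insoluble fractions would cover that.

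Comparing SOFAST-HMQC with HSQC is much less worrying. The sequences weight intensities and linewidths differently, but they report the same chemical shifts. With matched temperature and referencing, any small offsets could not reproduce the residue-specific changes caused by metal binding or disulfide formation.

I would therefore conclude that the predominant soluble, NMR-visible SOD1 in these zinc-supplemented cells carries one zinc per subunit, has an empty copper site, and has Cys57 and Cys146 reduced. The assignment rests on the resolved peaks that distinguish your standards. It leaves room for minor forms, and you should not derive their exact proportions by comparing intensities between the two sequences.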